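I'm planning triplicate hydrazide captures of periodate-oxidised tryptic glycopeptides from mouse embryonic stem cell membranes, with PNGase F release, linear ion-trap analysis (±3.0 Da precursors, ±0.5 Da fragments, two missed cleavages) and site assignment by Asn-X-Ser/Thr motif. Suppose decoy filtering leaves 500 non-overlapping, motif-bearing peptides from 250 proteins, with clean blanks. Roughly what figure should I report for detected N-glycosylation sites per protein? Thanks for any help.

Let's follow a site from the membrane to our list. Its glycan must oxidise and bind the hydrazide, PNGase F must release the peptide, and that peptide must ionise and fragment well. Mouse N-glycans are generally released readily, but we lose poorly extracted proteins and very short or long peptides. That limits coverage without invalidating a count of detected sites.

On release, the occupied Asn becomes Asp, adding 0.98 Da, which our ±3.0 Da precursor window cannot distinguish. Could we misassign sites? With one sequon in a peptide, capture, release and motif together locate the site. With two, we may not know which was occupied, although fragments can help. Sequons are sparse relative to tryptic peptide length, so roughly a tenth of our peptides might carry a second. Even if all those were occupied, we would move only from 2.0 to 2.2 sites per protein. Reaching three would take a second site on half the peptides.

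Could we overcount? Unglycosylated peptides would have to survive washing and happen to contain a sequon, and the clean blanks argue against much carryover. Because the peptides do not overlap, missed cleavages add no duplicates.

We can therefore report about two detected N-glycosylation sites per identified glycoprotein (500/250), noting that sites were assigned by motif and flagging peptides with multiple sequons.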